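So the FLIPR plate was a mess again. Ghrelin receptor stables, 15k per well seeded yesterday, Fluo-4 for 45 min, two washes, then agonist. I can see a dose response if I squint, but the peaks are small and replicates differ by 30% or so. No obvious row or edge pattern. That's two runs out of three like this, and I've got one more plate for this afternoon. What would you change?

I'd drop the washes. Patchy cell loss is the likeliest cause of small, scattered peaks, especially with HEKs. Use a no-wash calcium kit with quencher, loading for an hour at 37°C, then resting for 15 minutes at room temperature. If you only have Fluo-4, use 2 to 4 µM with 0.02% Pluronic and wash once gently, leaving some buffer behind.

Next is poor dye retention. Include 2.5 mM probenecid throughout, particularly for CHOs. Ghrelin also sticks to plastic and loses its octanoyl group, so if that's your agonist, dilute a fresh aliquot in buffer with 0.1% BSA.

Check the monolayer before loading and after reading, and give a few wells 100 µM ATP and a few 1 µM ionomycin. Bare patches and uneven baselines mean cell loss, while central holes call for slower, higher dispensing. Weak ionomycin responses in intact wells suggest poor loading. If both controls are strong and tight, suspect the agonist or receptor. Dividing each response by its own baseline will help, and may rescue your earlier runs.

If it's still poor, use poly-D-lysine next time and seed for confluence, since 15k suits 384 wells but 96 wells need about 50k. Thaw an earlier passage too, as expression of this constitutively active receptor can drift.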